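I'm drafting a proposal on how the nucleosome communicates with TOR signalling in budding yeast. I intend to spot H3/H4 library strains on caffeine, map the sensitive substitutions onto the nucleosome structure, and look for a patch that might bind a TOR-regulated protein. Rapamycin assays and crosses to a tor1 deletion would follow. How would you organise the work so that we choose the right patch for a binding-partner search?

Secure the link between each residue and caffeine sensitivity before drawing the patch. Rapamycin assays on the same stocks would inherit anything unusual about those stocks.

A library mutant's strong caffeine sensitivity can disappear when its allele is put on a plasmid in another host, although several alleles retain strong sensitivities and some grow more poorly. We don't yet know which form gives the truer answer, so don't eliminate residues by plasmid retest either.

1. Use the library plates to nominate substitutions.
2. In a verified haploid with a marker replacing HHT2-HHF2, integrate differently marked mutant and wild-type cassettes in parallel. Check the marker exchange and both junctions by PCR, then cross in the HHT1-HHF1 deletion.
3. Test several independent, sequenced integrants against that wild type on caffeine and plain medium.
4. Confirm in a cross that sensitivity is inherited with the allele.

Caffeine affects more than TOR, so do your rapamycin and tor1 experiments next, in these rebuilt strains. Choose the patch from the residues that pass both the inheritance test and the pathway tests.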